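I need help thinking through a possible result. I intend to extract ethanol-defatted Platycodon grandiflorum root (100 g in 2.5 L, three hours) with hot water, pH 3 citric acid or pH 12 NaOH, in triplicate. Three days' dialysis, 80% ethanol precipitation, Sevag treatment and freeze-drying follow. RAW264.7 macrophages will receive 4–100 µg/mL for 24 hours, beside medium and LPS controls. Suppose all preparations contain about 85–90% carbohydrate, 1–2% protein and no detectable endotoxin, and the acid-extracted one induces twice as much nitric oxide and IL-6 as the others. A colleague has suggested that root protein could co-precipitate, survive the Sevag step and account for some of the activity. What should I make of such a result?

Some root protein can dissolve, remain inside the dialysis tubing, precipitate with ethanol and survive Sevag treatment, particularly if it is bound to polysaccharide. At 1–2%, however, the cells receive at most 1–2 µg/mL, and about the same amount from every preparation. To explain the difference, the acid extract would need a distinct, potent protein that remained active after extraction and chloroform-butanol treatment. That is possible but unlikely, and the measured protein content gives it no support. Endotoxin would be the more usual explanation for nitric oxide and IL-6 induction, but it is undetectable here.

The carbohydrate itself also changes along the way. Ethanol defatting removes free sugars and much of the saponin, and each extractant then releases a different share of the root's polymers. Citric acid favours pectic material and, especially when hot, can trim side chains and hydrolyse inulin-type fructans. Small fragments and citrate leave during dialysis, while other short chains remain in the ethanol supernatant. Equal total carbohydrate therefore does not mean equal composition. Loss of weakly active fructan could enrich an active fraction, although it would have to represent about half the material to double potency by itself. Such selection is plausible, but it is part of how an extraction method determines its product and does not invalidate a comparison at equal mass.

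The result would reasonably show that citric acid extraction gives a polysaccharide preparation that stimulates RAW264.7 cells more strongly per microgram, most likely because of its carbohydrate composition or structure. Residual protein is an unlikely explanation. Yields, monosaccharide composition including fructose, and size profiles would help distinguish enrichment from structural change and show whether acid also recovers more activity per gram of root.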